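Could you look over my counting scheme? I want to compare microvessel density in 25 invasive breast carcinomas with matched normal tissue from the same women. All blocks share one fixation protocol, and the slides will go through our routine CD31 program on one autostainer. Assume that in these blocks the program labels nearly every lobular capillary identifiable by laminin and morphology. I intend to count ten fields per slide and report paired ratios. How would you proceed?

I would go ahead with CD31. Comparisons like this run into trouble when normal lobular capillaries stain for CD36 but show no detectable CD31, while the carcinoma vessels stain well for CD31. The normal count then comes out low and the ratio high. This varies from lab to lab, which is why an assay needs checking against independently identified capillaries. Your premise supplies that check: the program finds nearly everything that laminin and morphology reveal, leaving no appreciable shortfall.

Put both members of each pair in the same run, along with a control lacking primary antibody. Choose the ten fields by the same systematic random rule in both tissues, making sure the normal sampling region includes lobules. Count each separate vessel profile once, and leave out stained cells that are clearly nonvascular, such as plasma cells. Divide by the area examined, calculate each woman's tumor-to-normal ratio, and summarize the ratios on a log scale with a confidence interval.

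Use your existing CD31 program, unchanged, for all 25 pairs.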